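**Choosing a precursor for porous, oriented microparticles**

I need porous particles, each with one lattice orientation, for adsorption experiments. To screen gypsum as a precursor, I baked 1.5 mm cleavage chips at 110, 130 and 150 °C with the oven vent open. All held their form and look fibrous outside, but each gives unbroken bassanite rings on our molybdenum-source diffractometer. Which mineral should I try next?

**Best answer**

Keep gypsum for now, and grind it before it goes into the oven. Your screen used a size at which the bulk loses its orientation. The probable reason is that water cannot leave a chip's core, whatever the vent setting, so the core recrystallizes from solution. Only the skin converts in the solid state. A micrometre-sized grain is effectively all skin. Milling the baked chips would mostly give you fragments of scrambled core.

Sieve freshly ground gypsum to under 35 µm and bake it in an open dish for 60 minutes at 130 °C. Calculate conversion as percentage mass lost divided by 15.7. If the loss approaches 20.9%, you have reached soluble anhydrite, which room air rapidly turns back into bassanite. Use dry nitrogen for storage.

Next, suspend a little in absolute ethanol and dry it on a carbon-coated TEM grid. Take diffraction patterns without delay from multiple areas of multiple particles. You want single-crystal spots from porous particles that were single crystals originally.

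Bassanite can withstand roughly 3,000 electrons/Å², but watch for changes. Disappearing weak h0l reflections with odd l signal insoluble anhydrite. Fresh rings may be CaO, so index them before rejecting a batch.

Keep chips as controls, building pole figures from area-detector images taken every 5° around a full turn. Heat another for just half an hour at 100 °C and view it by transmitted light. Internal pockets and crisscrossing fibres would back the water explanation.

For your adsorption geometry, expect bassanite's c-axis along the former chains, which are [100] in C2/c or [101] in I2/a or I2/c. Say which setting you use, and index the parent if the exact relationship matters.

The evidence is narrow, so verify your own gypsum and recheck under humid or closed conditions. To find your largest usable particle, measure graded thicknesses with a single technique.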